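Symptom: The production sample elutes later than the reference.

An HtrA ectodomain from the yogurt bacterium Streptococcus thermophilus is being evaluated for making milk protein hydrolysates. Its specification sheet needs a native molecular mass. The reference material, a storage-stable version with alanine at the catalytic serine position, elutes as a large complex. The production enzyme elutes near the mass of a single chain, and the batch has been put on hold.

Likely cause: The reference may be the unusual sample. Losing the catalytic serine can drive an HtrA into assemblies that its wild type does not adopt at rest. Gram-positive ectodomains can be naturally monomeric, so late elution alone does not show damage. The mutation effect has not been widely tested, and you should confirm it for this enzyme.

Checks: First run the production peak on SDS-PAGE to exclude self-cleavage. Confirm activity by incubating 10 µM enzyme with 10 µM β-casein at 37°C. Make sure that the two constructs share tags and boundaries, then rerun them at equal concentrations in one substrate-free buffer. Divide each apparent mass by the chain mass, using light scattering for borderline ratios. Reinject the reference peak as well, since slowly exchanging assemblies can reflect how a sample was prepared.

Remedy: If the production enzyme is intact and active, base the specification on it and adopt wild type as the sizing reference. Record the complex as a property of the variant.

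What will not work: Refolding the old reference cannot validate it, because removing bound peptides does not undo the substitution.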